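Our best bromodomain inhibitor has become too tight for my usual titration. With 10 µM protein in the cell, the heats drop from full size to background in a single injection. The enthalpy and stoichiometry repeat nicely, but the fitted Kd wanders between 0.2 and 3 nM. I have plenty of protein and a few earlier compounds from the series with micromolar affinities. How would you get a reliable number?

I'd use a displacement titration, with one of your micromolar compounds as the competitor. Your c value is roughly 3,000 to 50,000, well above the useful limit of about 1,000, so the current curves define enthalpy and stoichiometry but not Kd.

1. Choose a soluble weak compound that binds the same pocket, with an enthalpy as different as possible from the tight one's. You measure roughly the difference, so similar enthalpies give little signal.

2. Titrate it directly, in duplicate or triplicate, using about 50 µM protein. Any error in its Kd carries into your answer.

3. Pre-mix 10 to 20 µM protein with enough competitor to bring the apparent Kd to around 50 to 200 nM. The apparent Kd is the true Kd multiplied by (1 + free competitor concentration/competitor Kd), so 200 µM of a 2 µM binder shifts 1 nM to about 100 nM.

4. Titrate in the tight inhibitor at ten times the protein concentration. Match the competitor and DMSO concentrations in cell and syringe, run a protein-free blank, and let each peak return fully to baseline.

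5. Fit a competitive model with the weak compound's Kd and enthalpy fixed, then repeat at a threefold different competitor concentration.

You can trust the number if both concentrations give the same Kd and the fitted enthalpy matches your direct measurement.

Simply lowering the protein is unlikely to work, since you'd need around 1 µM or less and the heats would be tiny. If no competitor is soluble enough or gives enough heat, use SPR with single-cycle kinetics and a long dissociation, keeping the surface density low to limit mass transport effects.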